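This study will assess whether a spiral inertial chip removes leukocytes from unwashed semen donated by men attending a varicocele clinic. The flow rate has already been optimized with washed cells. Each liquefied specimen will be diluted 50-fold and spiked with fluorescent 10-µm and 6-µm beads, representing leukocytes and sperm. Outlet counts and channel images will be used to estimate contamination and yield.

Specimens will be stratified by dripping thread length as low viscosity (up to 2 cm), intermediate (2-4 cm) or high (over 4 cm). Each will initially receive four passes, with the outer output recirculated and the inner output counted and discarded.

The primary endpoint will be cumulative carryover, c1 × c2 × c3 × c4, where each c is the fraction of incoming 10-µm beads collected outward in that pass.

We will neither judge the chip on pass one nor raise c1 to the fourth power. In viscous specimens, even diluted ones, most large beads may initially exit with the sperm. The first one or two passes mainly condition the fluid, and purification follows. Low-viscosity specimens should show no such delay.

Sperm recovery will be reported separately, since it can remain high when separation fails.

Images from each pass will establish when large beads regain the inner wall. Persistent displacement will prompt further dilution or prewashing.

Clearance of gel-like material is an unconfirmed explanation, and evidence across chip designs is lacking. We will therefore verify removal with real leukocytes.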